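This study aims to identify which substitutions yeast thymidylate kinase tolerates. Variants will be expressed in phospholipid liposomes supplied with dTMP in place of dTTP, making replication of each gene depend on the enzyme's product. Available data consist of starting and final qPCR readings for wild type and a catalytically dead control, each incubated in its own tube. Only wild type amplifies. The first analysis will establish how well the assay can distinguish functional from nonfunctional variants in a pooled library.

The primary endpoint will be enrichment in a shared suspension. Separate tubes can overstate discrimination, because phosphorylated products may leave active liposomes and supply inactive ones.

Our starting membrane will contain 30 mol% cholesterol to reduce permeability, with the phospholipids scaled down proportionally. The cholesterol-free formulation will serve as the comparator. For each, we will encapsulate the two controls separately and incubate them alone and combined 1:1, with external DNase, in independent replicates. Populations will be combined only after all freeze-thawing, so that shared compartments cannot explain any rescue.

Allele-specific qPCR will yield A = E^(Ct_start − Ct_end), where E is each assay's amplification factor per cycle. We will report enrichment as A_wildtype/A_dead in the mixture, and cross-feeding as A_dead,mixed/A_dead,alone. A cross-feeding ratio reproducibly above one will indicate rescue by neighbors, although it does not measure leakage directly.

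We will adopt the membrane with the greatest enrichment and adequate DNA recovery, then confirm it with premixed templates. The cholesterol level is provisional, since its support comes from a different kinase and its optimum is unknown.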